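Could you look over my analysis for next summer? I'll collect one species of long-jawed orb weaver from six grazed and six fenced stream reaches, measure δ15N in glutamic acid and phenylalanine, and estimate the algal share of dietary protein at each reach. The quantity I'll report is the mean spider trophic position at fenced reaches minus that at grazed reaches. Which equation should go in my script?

Use the standard one, TP = 1 + (δ15N_Glx − δ15N_Phe − β) / 7.64. Streamside spiders apparently enrich less than it assumes, which matters when you want their absolute position or compare them with insects. You are subtracting spiders from spiders, however. Counting their step separately would add about 0.75 to both means and leave your answer unchanged.

Set β = 3.4f − 8.4(1 − f) from each reach's algal share, f, so that a change of food source isn't mistaken for a change of level. Then report the fenced minus grazed difference, with reaches as replicates.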